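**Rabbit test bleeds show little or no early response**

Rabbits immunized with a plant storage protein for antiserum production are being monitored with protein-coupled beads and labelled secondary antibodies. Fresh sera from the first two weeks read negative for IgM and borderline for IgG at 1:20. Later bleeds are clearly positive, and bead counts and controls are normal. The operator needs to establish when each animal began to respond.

Most people first try a dilution series. That can bring out abundant IgG, yet weak IgM may remain negative at every step if active complement is obstructing the secondary antibody. Such interference can lower readings severalfold without turning strong controls negative.

1. Warm an undiluted portion of early, peak, late and nonimmune sera to 56°C for 30 minutes, once only.
2. Test these alongside untreated portions in doubling dilutions from 1:20 to 1:160, for each isotype.
3. Look for a heated-to-untreated signal ratio clearly greater than in nonimmune sera.
4. Derive new limits from about 25 nonimmune sera treated and diluted the same way, using the mean plus three standard deviations. Old limits risk false positives because heating can increase background.
5. Verify that antigen-free beads stay dim and heated signals fall with dilution, then process all bleeds alike, starting with heated serum at 1:20.

This advice rests mainly on mouse serum, and findings elsewhere vary. Adopt it for rabbits only if your comparison distinguishes weak bleeds from negatives more clearly.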